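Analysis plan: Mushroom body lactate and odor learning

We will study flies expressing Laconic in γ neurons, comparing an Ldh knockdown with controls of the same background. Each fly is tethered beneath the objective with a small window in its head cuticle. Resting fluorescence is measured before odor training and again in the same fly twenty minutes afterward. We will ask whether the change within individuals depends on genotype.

Acquisition will be live. Had we needed one resting value per fly, requiring live tissue would have restricted collection needlessly, since brains fixed for 30 to 45 minutes in ice-cold 4% paraformaldehyde retain relative differences. Our design measures each animal twice, with learning in between, so it must remain alive.

We will calculate background-corrected R = YFP/CFP in the same γ lobe region at both times. Each fly will contribute (R after − R before)/R before, with negative values indicating increased lactate. We will compare genotypes, using mock-trained flies to account for drift.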